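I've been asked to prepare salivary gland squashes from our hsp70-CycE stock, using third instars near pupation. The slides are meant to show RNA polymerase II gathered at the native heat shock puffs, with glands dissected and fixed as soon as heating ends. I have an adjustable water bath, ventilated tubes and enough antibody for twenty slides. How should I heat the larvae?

The obvious choice is a full-strength stimulus, and I know that those can cost more in side effects than they gain in response. This very stock is an example. When it is used to synchronize S phase, 37 °C makes entry slow and scattered, probably because cells resume transcription unevenly. That job needs 35 °C, with dissection 70–90 minutes later.

But that trouble needs a recovery period in which cells can drift apart, and my glands won't have one. They go into fixative straight after the heat, and I am scoring nothing downstream of Cyclin E. Polymerase leaving ordinary genes and collecting at heat shock loci is exactly the picture requested. I'll use the standard 30 minutes at 37 °C, then dissect, fix and stain.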